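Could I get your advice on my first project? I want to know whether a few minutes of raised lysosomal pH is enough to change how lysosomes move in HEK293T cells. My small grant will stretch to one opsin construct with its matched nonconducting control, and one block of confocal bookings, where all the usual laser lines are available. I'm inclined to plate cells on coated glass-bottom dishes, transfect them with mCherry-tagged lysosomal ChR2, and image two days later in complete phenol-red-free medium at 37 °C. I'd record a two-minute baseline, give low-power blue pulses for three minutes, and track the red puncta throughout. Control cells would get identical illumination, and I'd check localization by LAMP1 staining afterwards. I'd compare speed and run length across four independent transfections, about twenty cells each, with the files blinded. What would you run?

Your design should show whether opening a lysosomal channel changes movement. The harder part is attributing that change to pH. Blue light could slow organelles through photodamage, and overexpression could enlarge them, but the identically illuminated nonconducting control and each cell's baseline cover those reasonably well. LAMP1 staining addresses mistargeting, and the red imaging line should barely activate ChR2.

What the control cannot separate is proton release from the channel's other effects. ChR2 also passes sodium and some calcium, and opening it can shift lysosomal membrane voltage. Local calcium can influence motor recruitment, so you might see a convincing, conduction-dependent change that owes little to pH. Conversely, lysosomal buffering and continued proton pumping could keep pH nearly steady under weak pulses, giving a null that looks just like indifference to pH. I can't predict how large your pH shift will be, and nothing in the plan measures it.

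Since you can buy only one construct, a check after purchase comes too late. Which opsin is actually known to raise pH in these cells with their proton pump working?

The answer rests on limited experimental evidence, and the ion selectivities won't predict it. Opening lysosomal ChR2 in HEK293T cells generally lowers luminal pH on your timescale, with the expected rise appearing only under bafilomycin. Lysosomal NpHR3.0, a chloride pump, generally raises it within three minutes without inhibitors.

I'd order NpHR3.0 and its nonconducting partner, and replace the blue pulses with 594 nm light. Keep tracking illumination minimal, because the mCherry line can also excite this pump. Start the booking by coexpressing lysosomal pHluorin, which should brighten on stimulation while illuminated controls hold steady. Chloride and voltage will change too, so the attribution problem remains. Give one control dish per transfection three minutes of ammonium chloride, and credit pH only if both treatments alter movement alike.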